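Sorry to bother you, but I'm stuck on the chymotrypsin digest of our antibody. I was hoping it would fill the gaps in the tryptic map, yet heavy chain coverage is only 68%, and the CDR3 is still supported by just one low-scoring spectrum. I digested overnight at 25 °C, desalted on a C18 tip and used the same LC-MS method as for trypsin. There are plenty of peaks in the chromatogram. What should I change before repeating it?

My best bet is overdigestion. Overnight, chymotrypsin cuts after leucine and methionine as well as tyrosine, phenylalanine and tryptophan, and heavy chain CDR3s are often rich in aromatics. You end up with short pieces that are lost on the tip, ignored by the method or too small to score.

Before repeating anything, though, search the existing data again, since unassigned peaks could also be a search problem. Use just the antibody and contaminant sequences, no enzyme specificity and a minimum length of four or five, allowing for N-terminal pyroglutamate and the Fc glycans. If coverage jumps, the settings were much of the trouble. Mostly tiny peptides point to overdigestion, while strong peaks that never triggered MS/MS point to acquisition.

For the repeat, denature, reduce and alkylate thoroughly, since the CDR3 sits beside a disulfide-bonded cysteine. Exchange or dilute into 50 to 100 mM Tris at pH 8 with 10 mM calcium chloride, keeping urea below 1 M. Use about 1:100 enzyme to protein at 25 °C, and acidify aliquots at 15 minutes, one hour and four hours. Run them separately and combine the identifications for overlapping coverage.

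Change the MS method too. Chymotryptic peptides often lack a basic residue and appear singly charged, which tryptic methods usually exclude. Allow 1+ precursors, start the scan around m/z 250, and try stepped energies around 20, 27 and 35 on an Orbitrap. If your buffer and LC setup allow it, skip the tip and desalt online, starting at about 2% acetonitrile. Put the mass from your one CDR3 spectrum on an inclusion list, along with its predicted missed-cleavage forms. If that ion gives mostly tiny fragments and has more charges than Arg, Lys and His residues, also target it at single energies from 12 to 20, since such ions break easily and can work best in the mid-teens.

If the CDR3 is still thin, digest the sequence in silico with Asp-N and Glu-C and pick whichever brackets it better, or try a short pepsin digest. Judge success on the combined map, because 68% from chymotrypsin is plenty if it covers what trypsin missed.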